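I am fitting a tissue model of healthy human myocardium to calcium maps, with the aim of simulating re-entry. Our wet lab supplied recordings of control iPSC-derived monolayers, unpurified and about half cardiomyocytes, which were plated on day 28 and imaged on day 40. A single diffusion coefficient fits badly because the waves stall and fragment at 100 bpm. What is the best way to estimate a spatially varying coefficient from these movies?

Ask for new monolayers before adding parameters. Mixed cultures replated later than roughly day 20 often reassemble into badly coupled islands. Your coefficients could encode that preparation defect, and the model would then predict re-entry in supposedly healthy tissue.

Request replating on day 15 (12-18 is acceptable, once beating is coordinated), followed by 25 days on the imaging surface. This preserves your day 40 endpoint and exceeds the 10 days needed before mapping. Ask for undissociated day 40 wells as well.

Fit recordings that show unbroken waves and 1:1 capture at both 60 and 100 bpm, with velocity and maximum capture rate comparable to those wells. As a numerical screen, extract 100 bpm traces from two equally sized areas at least 10 mm apart along the propagation path, align their first peaks and correlate them. Values under about 0.8 suggest disorder, although noise lowers them too, so calibrate on the controls.

Few lines have been examined for this age limit. Your lab can verify it by plating on days 14, 18 and 24 and imaging all on day 40.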